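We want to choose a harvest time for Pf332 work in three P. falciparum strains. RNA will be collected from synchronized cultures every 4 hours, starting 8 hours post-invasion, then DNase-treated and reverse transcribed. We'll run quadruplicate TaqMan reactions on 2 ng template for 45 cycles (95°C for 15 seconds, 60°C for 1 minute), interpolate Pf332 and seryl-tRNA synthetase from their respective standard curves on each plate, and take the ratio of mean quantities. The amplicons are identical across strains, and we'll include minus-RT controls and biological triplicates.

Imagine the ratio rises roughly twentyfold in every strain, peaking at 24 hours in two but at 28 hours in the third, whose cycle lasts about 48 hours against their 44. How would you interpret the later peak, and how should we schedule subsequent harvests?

If your chosen harvest time turned out wrong despite clean controls, I would first ask whether the ratio had misplaced the peak. Unequal amplification efficiencies could distort a simple Ct comparison, but you interpolate each gene from its own curve on each plate, which accounts for them. The amplicons are also identical across strains. Any residual error would mostly alter the apparent fold change, and is unlikely to move the maximum in just one strain.

The step your controls see least well is the denominator, since seryl-tRNA synthetase RNA need not be perfectly constant through the cycle. A modest drift could tip the balance between two neighbouring points on a broad peak, but it would hardly create a twentyfold rise. It should also affect the strains similarly at equivalent stages, and your separate quantities for each gene will show any large swing.

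That leaves the clock. A peak at 24 hours in a 44-hour cycle is about 55% of the way through, which corresponds to roughly 26 hours in a 48-hour cycle. That falls midway between your samples, so a recorded maximum at either 24 or 28 hours is expected. The remaining two hours are within your sampling resolution and a typical synchronisation window.

I would therefore read the later peak as the same trophozoite-stage expression programme running in a slower strain, with no evidence of different Pf332 regulation. For peak RNA, harvest the two faster strains at about 24 hours and the slower one at about 28 hours, confirming comparable stages on Giemsa smears. Match other harvests by fraction of the cycle, and if you need protein, start several hours later, since it accumulates after the transcript.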